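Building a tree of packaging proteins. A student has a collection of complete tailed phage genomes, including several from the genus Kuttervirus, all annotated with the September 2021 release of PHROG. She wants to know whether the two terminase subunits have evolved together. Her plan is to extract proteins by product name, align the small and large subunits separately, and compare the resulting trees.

A tree is meaningful only if its sequences are homologous, and selection by name does not ensure this. Choosing the highest scoring candidate is no remedy, because the score tests family membership and leaves the family's name untested.

She should first count small subunits per genome. Where there are two, the one adjoining the large subunit is favored. She should then search the profiles of all candidates against pdb70, looking for probability above 80%, an E-value below 1e-3 and coverage beyond one small domain, and examine the surrounding genes. Agreement between structure and surroundings on another function overrules the label. Conflicting evidence leaves it uncertain, and location alone settles nothing.

In Kuttervirus, this procedure removes phrog_800. Although labelled a small terminase, it is remote from the usual pair, belongs to a nucleotide metabolism cluster and resembles deoxynucleoside kinases structurally. Its kinase activity remains inferred, but including it could create a spurious branch that looks like gene exchange. She should document each exclusion and confirm that every affected genome retains a small subunit.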